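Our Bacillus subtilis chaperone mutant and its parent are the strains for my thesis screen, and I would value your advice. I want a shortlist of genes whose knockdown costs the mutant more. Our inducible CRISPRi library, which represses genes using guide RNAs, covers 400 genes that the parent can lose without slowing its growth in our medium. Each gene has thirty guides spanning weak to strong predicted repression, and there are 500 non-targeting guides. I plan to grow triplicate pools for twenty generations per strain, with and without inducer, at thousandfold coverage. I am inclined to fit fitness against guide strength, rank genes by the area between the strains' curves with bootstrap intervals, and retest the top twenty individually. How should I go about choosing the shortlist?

A chaperone mutant may grow more slowly than its parent, and over equal times it would then complete fewer doublings and show less guide depletion. You are matching generations, though, and the 500 non-targeting guides provide a baseline within each strain. General slowness therefore cancels, as does any burden from inducer or dCas9 that falls equally on every cell. The uninduced pools will help expose leaky repression.

A subtler worry is that the same guide might repress differently in the two strains, since losing a chaperone could alter dCas9 abundance or activity. That would shift one curve along the strength axis, creating area between them without any genetic interaction. But this requires a gene whose knockdown has a cost in the parent. Your parent can lose all 400 without slowing, so its curves should be essentially flat, even at complete repression. A flat line shifted sideways is unchanged. If the mutant's curve drops, stronger repression alone cannot explain it, and the mutant really does need something the parent can spare. Errors in predicted strength could likewise blur the ranking, but should not invent hits.

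CRISPRi also represses downstream genes in an operon. A neighbour needed equally by both strains would pull down the parent's curve too, which would stand out in this library. One needed only by the mutant would still mark a real interaction at that locus, which is enough for a shortlist.

As for noise, thousandfold coverage gives about three per cent sampling error per guide at each sampling. A five per cent growth deficit over twenty generations loses one doubling and halves a guide's abundance. With thirty guides per gene and triplicate pools, that should be readily visible, and individual retests will catch lucky rankings.

I am fairly confident your approach will give a sound shortlist. Go ahead as planned, ranking by the area where the mutant falls below the parent, with bootstrap intervals, and retesting the top twenty.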